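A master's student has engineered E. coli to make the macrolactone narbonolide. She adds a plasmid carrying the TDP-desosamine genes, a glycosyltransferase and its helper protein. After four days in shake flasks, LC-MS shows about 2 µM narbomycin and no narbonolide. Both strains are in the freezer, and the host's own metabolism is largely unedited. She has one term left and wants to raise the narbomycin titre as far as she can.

**1. Does the missing narbonolide peak show that sugar supply is adequate?**

No. It shows only that whatever aglycone emerges gets glycosylated. Installing a sugar pathway can itself collapse polyketide output, so improving sugar supply may give a tenfold gain despite complete conversion.

**2. What should she measure first?**

She should grow matched strains with and without the sugar genes in biological triplicate, calibrating each compound separately and checking its extraction recovery. In molar units, R = (narbomycin + remaining narbonolide) / (narbonolide without sugar genes). The inverse, 1/R, indicates rough room for improvement.

**3. How should she act on R?**

If R is near one, she should work on the synthase. If it is far below one, she should first inactivate rmlC, wecDE and vioAB where present, because they drain TDP-4-keto-6-deoxy-D-glucose. She must keep rmlA and rmlB, which make it. Extra sugar gene copies come next, followed by synthase changes. The evidence is narrow and the mechanism unresolved, so she should compare each strain's absolute narbomycin titre with its parent's and recalculate R.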